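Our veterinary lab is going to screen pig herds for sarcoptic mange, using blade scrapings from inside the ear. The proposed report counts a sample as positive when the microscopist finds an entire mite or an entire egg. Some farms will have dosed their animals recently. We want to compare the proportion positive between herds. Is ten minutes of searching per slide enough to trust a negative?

Scraped skin can contain mite remains with nothing entire among them. In people with scabies, about a third of blade scrapings with any mite material have pieces but no intact mite or egg, presumably from cutting and hatching. Pig ears may give quite another proportion, but your rule would reject every such slide, however long you searched.

Agree on definitions first. Mouthparts, legs, body pieces, bristles and spines are mite fragments. Shell halves, slivers and scraps are eggshell fragments. Give each its own column, and get another opinion on slivers and scraps, which look like debris.

Then measure what your rule loses. Keep consecutive slides until it has produced 30 to 50 positives, and ask a colleague who hasn't seen the results to list everything on all the slides. Count the negatives with fragments that two readers recognise. Keep dosed pigs separate, as pieces alone don't show a live infestation.

If no such negatives appear, use the proposed report. If some do, accept fragments as positive and compare herds both with and without them.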